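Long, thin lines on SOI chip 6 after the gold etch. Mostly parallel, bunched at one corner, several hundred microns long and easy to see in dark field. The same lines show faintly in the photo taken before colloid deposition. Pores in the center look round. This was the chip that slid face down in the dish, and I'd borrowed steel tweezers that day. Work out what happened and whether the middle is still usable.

These are almost certainly scratches from the face-down slide. They were there before the colloid, so the gold etch didn't create them, and long parallel lines fit grit dragging across the surface. The steel tweezers are a weaker suspect, since I'd expect short gouges near the grip. The etch probably made the lines clearer by attacking damaged silicon, perhaps helped by gold collecting in the grooves.

The middle is probably usable. Round pores are encouraging, but don't exclude a fine scratch through the device layer. I'll check the center in dark field, rotating the chip if the illumination is directional, and follow the lines inward. In bright field, I'll look for colored halos suggesting that HF reached and undercut the buried oxide. Then I'll compare a few central SEM fields with an unscratched chip.

If pore size and density match and no line comes within about 100 microns of a window or crosses the gasket seat, I'll keep chip 6, record the damaged corner, and leak test it before taking data. Otherwise it becomes an etch test piece.

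Next time I'll use plastic-tipped tweezers, carry chips face up in individual wells, and check in dark field before depositing gold.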